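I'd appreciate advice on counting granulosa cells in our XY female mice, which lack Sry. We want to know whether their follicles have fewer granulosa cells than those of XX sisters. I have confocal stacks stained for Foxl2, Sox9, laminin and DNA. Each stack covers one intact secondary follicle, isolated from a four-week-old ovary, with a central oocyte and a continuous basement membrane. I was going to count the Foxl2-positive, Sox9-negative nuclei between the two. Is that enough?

A rushed average over all follicles could mistake a difference in follicle stage for an effect of genotype, so compare follicles with similar oocyte diameters. Your way of identifying the cells is sound.

The same markers can overcount granulosa cells in fetal XY gonads partway through sex reversal, particularly when WNT signalling is raised. Feminised supporting-like cells with weak Pax8 can then pass as granulosa cells, even away from the rete. Your cells, however, surround an oocyte within the basement membrane of an isolated postnatal follicle. That anatomy establishes them as granulosa cells, so you have no need for Pax8 staining or sequencing.

Hide the genotypes and outline the laminin boundary in each stack. Segment nuclei in three dimensions so that each is counted once, and check a few stacks by hand, especially at depth where signal fades. Count the Foxl2-positive, Sox9-negative nuclei inside the boundary as you planned. Then compare counts between genotypes with oocyte diameter as a covariate and mouse as a random effect, since follicles from one animal are not independent.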